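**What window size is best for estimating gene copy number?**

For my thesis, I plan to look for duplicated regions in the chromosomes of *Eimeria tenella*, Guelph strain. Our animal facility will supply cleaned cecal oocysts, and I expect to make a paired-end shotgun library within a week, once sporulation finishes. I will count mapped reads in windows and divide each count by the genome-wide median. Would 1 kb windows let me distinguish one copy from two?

**Best answer:** Window counts come from sampling all the DNA released into your extract, and only the parasite's share contributes. With freshly cleaned cecal oocysts, that share can be tiny despite an excellent yield. Extraction just after sporulation can forfeit about 90% of the nuclear depth available at five weeks. You would then need 10 kb windows to collect the counts that 1 kb windows could have held, and short duplications would blur away.

The largest improvement therefore comes before library preparation.

1. Suspend the cleaned oocysts in 2% w/v potassium dichromate.
2. Maintain them at 21 °C with agitation for about five weeks. About 16 days is a fallback that provides around two-thirds as much depth.
3. Wash until the dichromate is removed.
4. Disrupt the oocysts and extract. One serviceable option, with no demonstrated advantage over others, is three 30-second bursts at 6000 rpm using 0.5 mm glass beads.
5. Sequence with a wide margin, because unmapped reads may remain the majority. Choose your windows from the mapped depth.

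Genome replication can explain the rise during sporulation. The larger rise afterward could reflect the breakdown of leftover host and bacterial DNA, or oocysts becoming easier to open. Neither explanation is confirmed, and bleaching, stricter purification and better lysis are not established replacements for the wait. Consistency between batches is also uncertain.

If you hope to start sooner, take two equal sporulated aliquots, bleach one, then wash, bead-beat and extract both. Count genomes by qPCR of a single-copy nuclear gene and calculate:

Parasite fraction = genome copies × 0.06 pg ÷ total DNA in pg.

If either extract is mostly parasite, process the batch that way immediately. This tells you about readiness without identifying the cause, since bleach also changes the wall. If both fall short and many oocysts or sporocysts remain intact, you can improve lysis and retest. Otherwise, write the five weeks into your thesis schedule.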